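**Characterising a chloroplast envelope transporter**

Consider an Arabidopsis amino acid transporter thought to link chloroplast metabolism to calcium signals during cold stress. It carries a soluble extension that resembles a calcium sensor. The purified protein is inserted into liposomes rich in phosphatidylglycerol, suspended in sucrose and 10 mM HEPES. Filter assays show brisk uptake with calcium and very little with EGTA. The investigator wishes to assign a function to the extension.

Phosphatidylglycerol is negatively charged, and this buffer offers almost no counter-ions once calcium is chelated. Such membranes may become unstable, so returning calcium can revive even an unregulated transporter. The evidence comes from one mitochondrial carrier, so check it here by deleting the extension. Form the liposomes with magnesium, retain it during washing, and compare both proteins with and without calcium at roughly 1.5 mM free Mg²⁺. Equal stimulation of both rules out the extension as its source. If the deletion remains inactive without calcium, increase magnesium until uptake plateaus.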